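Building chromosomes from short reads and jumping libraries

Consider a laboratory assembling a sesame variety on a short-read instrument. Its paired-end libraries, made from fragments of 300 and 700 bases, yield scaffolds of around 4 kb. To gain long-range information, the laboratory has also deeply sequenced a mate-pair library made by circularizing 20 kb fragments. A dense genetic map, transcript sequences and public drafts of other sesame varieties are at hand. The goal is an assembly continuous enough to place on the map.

Whether a library can order scaffolds depends on its insert length relative to theirs. A 20 kb jump across 4 kb scaffolds has the same geometry as a 150 kb BAC across 30 kb scaffolds. Both connect roughly every fifth piece. The intervening pieces get drawn into other chains, and each chain represents its rivals as empty space, so the assembly swells. Greater depth is an unreliable remedy, particularly when inserts vary by about the length of a scaffold.

The pieces must therefore be lengthened before the jumps are used. An existing draft of a close relative can do this even if it is itself in many pieces, provided that it breaks in different places. The procedure demands two or more items of support for each join.

1. Apply the short libraries in increasing size, and compare the resulting scaffold lengths with the jump length. If they already approach it, go to step 5.
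2. Select an independently assembled, closely related variety whose marker order matches the map. Lacking one, sequence an intermediate library, here about 5 kb, in place of steps 3 and 4.
3. Align the drafts, with the identity limit derived from single-copy regions. Combine high-quality hits into unique anchors through dynamic programming, allowing brief gaps at variable repeats.
4. Unite scaffolds that occupy consecutive positions on one scaffold of the relative. The relative supplies order, orientation and approximate gaps. It never supplies bases, which would erase true differences.
5. Add the 20 kb pairs, and then anchor to the map.

The evidence for this procedure is slim and comes from clone-based sequencing. Short-read drafts may also break at the same repeats, so confirm that step 4 actually lengthens the scaffolds. Compare final span with a genome size derived from the initial scaffolds and unassembled reads. Check that transcripts align whole, that unplaced pieces contain few genes, and that marker plots reveal no rearrangement inherited from the relative.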